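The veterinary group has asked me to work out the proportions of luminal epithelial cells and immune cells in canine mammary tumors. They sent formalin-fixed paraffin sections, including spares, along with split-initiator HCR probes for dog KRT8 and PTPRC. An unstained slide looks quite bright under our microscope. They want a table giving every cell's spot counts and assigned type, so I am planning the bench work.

The usual choice for such bright tissue is overnight amplification with 60 nM of each hairpin, but that can deposit nonspecific signal that I would score as expression. A quick reaction costs real brightness. I'd rather keep the hours and dilute the hairpins tenfold.

Choosing the dose deserves most of my effort, since 6 nM is one lab's recommendation and I have no assurance for dog tissue. I'll put 6, 20 and 60 nM on successive sections, each alongside a control lacking probes, and leave hairpins off another to see native fluorescence. I'll take the smallest dose that still detects duct epithelium and obvious lymphocytes.

For the mix, I multiply the desired concentration by the total volume and divide by the stock concentration. Making 750 µL at 6 nM from 3 µM stocks takes 1.5 µL of each of four hairpins plus 744 µL of amplification buffer.

Once the probes are hybridized and washed, each hairpin gets its own tube, 90 seconds at 95 °C, and 30 minutes in a dark drawer. The sections sit in amplification buffer meanwhile. Then I'll mix, add 100 µL per slide, coverslip, and leave them dark at room temperature for 12 to 16 hours. Next morning I'll wash for 5, 15, 15 and 5 minutes in 5× SSC containing 0.1% Tween 20, stain nuclei, quench autofluorescence and mount.

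I'll image an empty channel and discard cells that shine there. Then I'll enlarge the nuclear masks, count spots inside them, and place each cutoff in the upper tail of that marker's counts. The images must support the calls, with sensible cell shapes and few double positives.

These won't be validated molecule numbers. If the vets want those, I'll also test digital HCR at 60 nM for 45 to 90 minutes, and give integrated intensity where spots still merge.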